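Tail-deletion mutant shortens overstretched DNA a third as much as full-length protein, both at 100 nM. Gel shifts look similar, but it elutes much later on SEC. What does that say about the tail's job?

The tail most likely holds subunits together. Much later elution suggests a smaller oligomer, while similar gel shifts suggest that the core still binds DNA. The mutant may therefore coat DNA but wrap or bridge it poorly. The shortening needn't be compaction, though. Bridging a slack, melted strand to the taut one shares the load, so each stretches less.

I'd check four things, in this order:

1. Compare the full-length shortening with x(F) − x(F/2), where x is bare ssDNA extension at force F (about 0.05 nm/nt at 80 pN). A match suggests bridging, and less could be partial bridging. Test both proteins on true ssDNA at the same force, where that contribution disappears.

2. Measure both masses by SEC-MALS or mass photometry, the latter working nearer your 100 nM. Losing a long disordered tail can delay elution without changing subunit number, as can sticking to the resin. If you have neither instrument, try crosslinking with SDS-PAGE, and repeat the SEC in 0.5 M salt to test for electrostatic sticking.

3. Titrate the mutant on the tether to about 1 µM, letting the length settle each time. Gel shifts can hide affinity differences, especially those that appear under tension. Recovery of full shortening means that occupancy was low at 100 nM, whereas a low plateau means that the bound protein bridges or compacts less.

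4. If the mutant has lost subunits, replace the tail with an unrelated oligomerisation domain, such as a leucine zipper for a dimer. Rescue would be strong evidence that assembly is the tail's main job.

If the subunit number is unchanged, look instead for the tail contacting DNA or neighbouring bound proteins.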